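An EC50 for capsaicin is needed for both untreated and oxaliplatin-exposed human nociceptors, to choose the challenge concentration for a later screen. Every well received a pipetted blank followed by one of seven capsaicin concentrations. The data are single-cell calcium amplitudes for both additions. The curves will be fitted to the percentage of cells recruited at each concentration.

The blank is pipetted, so oxaliplatin-exposed cells may respond mechanically. Suppose a fraction p responds with amplitude A. Neglecting noise, the mean is pA and the SD is A√(p(1−p)). At p = 0.1, mean + 3 SD equals A, excluding similarly sized capsaicin responses and distorting the EC50.

The threshold therefore needs a bound independent of p. Fix C between pooled untreated blank noise and clear responses. Count capsaicin responders above min(blank mean + 3 SD, C) in each well, then fit. Estimate p separately as the fraction of blank amplitudes above C.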